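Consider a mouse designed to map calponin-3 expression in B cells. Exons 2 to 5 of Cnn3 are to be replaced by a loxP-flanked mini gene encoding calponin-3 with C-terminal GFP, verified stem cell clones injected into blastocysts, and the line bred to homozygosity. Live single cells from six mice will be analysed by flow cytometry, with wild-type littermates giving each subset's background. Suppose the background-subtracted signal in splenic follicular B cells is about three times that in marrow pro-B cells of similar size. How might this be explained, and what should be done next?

My first question is what the GFP does besides fluoresce. It might impair calponin-3 signalling, but I am measuring abundance under the Cnn3 promoter, which does not require a fully functional protein. To mislead me, the tag would have to alter turnover or feedback about threefold between stages. That seems unlikely, particularly if the homozygotes have normal B cell subsets.

The mini gene also removes introns and may change RNA regulation, but it retains the native promoter and is the same allele in both populations. I would expect a shift in overall level more readily than a stage-specific difference this large.

Then I consider handling, since spleen and marrow are prepared differently. Live gating excludes cells that have leaked GFP, there is no fixative to quench it, and subset-matched wild-type cells account for autofluorescence. Similar cell size removes another easy explanation.

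I would read this as roughly threefold more calponin-3 per follicular B cell, most likely reflecting upregulation with maturation, although less dilution by division could contribute. Next I would sort both subsets from wild-type mice for calponin-3 western blotting and Cnn3 qPCR, to confirm the native pattern and see whether it arises at the RNA level. I would then map the intervening stages and use B cell-specific Cre deletion to test function.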